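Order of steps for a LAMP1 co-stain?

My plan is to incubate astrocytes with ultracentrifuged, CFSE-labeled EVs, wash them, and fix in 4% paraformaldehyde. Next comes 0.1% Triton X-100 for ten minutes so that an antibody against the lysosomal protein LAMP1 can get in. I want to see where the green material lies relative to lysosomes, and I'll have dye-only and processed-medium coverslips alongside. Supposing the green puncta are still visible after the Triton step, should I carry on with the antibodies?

Yes, carry on. CFSE binds covalently to proteins, and fixation crosslinks those proteins in place, so puncta can readily remain after permeabilization.

Persistence after Triton matters in a different experiment, where the vesicle suspension itself is treated to make a blank. Ultracentrifuged 231-Br EVs given five minutes in 1% Triton before CFSE labeling and size exclusion still form puncta on cells, with no clear fall in fluorescence. Other preparations might as well, so anyone relying on that blank needs to confirm that the labeled particles have been removed.

Your detergent goes onto cells that are already fixed, and its job is to admit antibodies. You never intended it to remove the green signal, and you aren't subtracting anything on that assumption. Follow an ordinary staining procedure:

1. Wash off unbound material, fix for about 15 minutes at room temperature, and rinse three times in PBS.
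2. Permeabilize as planned, then rinse. Keep the coverslips protected from light.
3. Block for 30 to 60 minutes with BSA or normal serum from the secondary antibody's host species.
4. Apply anti-LAMP1 at the supplier's recommended dilution, using an antibody suited to these fixation and permeabilization conditions. Incubate overnight at 4 °C.
5. Wash three times, then add a far-red secondary antibody for an hour at room temperature.
6. Wash again, counterstain the nuclei and mount.
7. Take the dye-only and processed-medium coverslips through the same steps. Include a no-primary control for nonspecific secondary binding and single-color samples for bleed-through.
8. Collect confocal stacks with sequential channel acquisition and constant settings, then measure the fraction of CFSE puncta lying within LAMP1-positive compartments.

That gives you the position of the labeled material relative to LAMP1, which is what you want to know. Keep the Triton step as it is, and move on to blocking when you see the puncta.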